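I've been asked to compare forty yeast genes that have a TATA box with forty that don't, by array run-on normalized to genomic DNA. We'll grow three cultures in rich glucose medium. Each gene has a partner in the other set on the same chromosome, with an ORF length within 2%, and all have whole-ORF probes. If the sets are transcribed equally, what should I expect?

I'm comparing different genes on a derived score, so I should ask what else feeds it. Any incidental trait that lifts a score can make one group look more active, provided that group has more of the trait.

For run-on, the candidate is shortness. Even after division by genomic DNA, signal drops with ORF length faster than Pol II ChIP signal does. With sets of unequal length, levelling the step between probe designs wouldn't be enough. I'd have to subtract the gap between the two assays' length curves within each design.

But these genes are paired in length and share one design, so both sets carry the same distortion. Equal transcription should give similar signals, within noise. I'll normalize, average the three cultures and compare the sets directly.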